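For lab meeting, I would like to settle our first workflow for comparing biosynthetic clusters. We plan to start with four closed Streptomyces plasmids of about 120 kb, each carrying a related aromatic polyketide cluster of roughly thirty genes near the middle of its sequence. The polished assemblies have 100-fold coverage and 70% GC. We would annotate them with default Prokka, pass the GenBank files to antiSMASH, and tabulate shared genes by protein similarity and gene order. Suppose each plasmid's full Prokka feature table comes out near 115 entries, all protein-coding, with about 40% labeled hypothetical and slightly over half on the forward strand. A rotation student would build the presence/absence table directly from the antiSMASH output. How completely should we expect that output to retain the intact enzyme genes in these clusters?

antiSMASH uses the gene calls in an annotated GenBank file, so an enzyme could disappear either because Prokka omitted it or because it lies outside the reported region.

Gene prediction is the first possible weakness. Prokka's caller, Prodigal, usually learns from a whole genome, whereas these plasmids offer little training sequence, and 70% GC produces long spurious reading frames. However, 120 kb divided by 115 genes is about 1.04 kb per gene, a normal density that argues against substantial loss. Prodigal handles high GC well, and a misplaced start rarely prevents a protein match. The strand balance is unremarkable.

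Prokka can also discard coding sequences that overlap predicted RNA features, so a false RNA call could erase a real enzyme. The full tables contain only protein-coding entries, which rules that out here.

Assembly faults could split genes, but polishing at 100-fold coverage makes frameshifts unlikely. The clusters also sit centrally in closed plasmids, far from the sequence ends where genes could be truncated.

The 40% hypothetical fraction reflects limited naming. Those proteins keep their sequences, antiSMASH runs its own profile searches, and the comparison uses similarity and order.

Finally, antiSMASH draws regions by extending a set distance from the core genes. Thirty genes at 1.04 kb each span about 31 kb, while type II polyketide regions extend a few tens of kilobases on each side. Including unrelated neighbors is therefore more likely than clipping tailoring enzymes.

The output should retain all or nearly all intact enzyme genes, with high confidence, although that cannot guarantee every individual call. The student can build the table from the genes in the antiSMASH regions as planned.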